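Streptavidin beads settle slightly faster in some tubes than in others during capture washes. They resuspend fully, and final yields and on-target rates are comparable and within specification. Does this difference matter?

No, not when the beads resuspend fully and your yields and on-target rates agree. Small differences in settling usually reflect slight variation in bead clumping, mixing or position on the magnet. Carry on as you are, and let the slowest tube clear before removing the supernatant.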